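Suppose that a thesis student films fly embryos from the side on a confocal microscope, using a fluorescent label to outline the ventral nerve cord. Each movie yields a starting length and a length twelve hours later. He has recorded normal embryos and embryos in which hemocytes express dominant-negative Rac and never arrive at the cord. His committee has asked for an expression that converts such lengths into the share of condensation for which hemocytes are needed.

A hemocyte that cannot migrate still secretes collagen IV. Holding the cells in the head therefore both deprives the cord and overloads the anterior, and such embryos show gut herniation and cord deformation.

Define shortening as S = (initial length − final length)/initial length, and call its normal value C. Let H be the shortening lost when hemocytes are absent. The desired share is H/C, and

S(absent) = C − H.

Let D be the further loss when the cells are present but trapped. Then

S(trapped) = C − H − D,

so the student's existing movies give

1 − S(trapped)/C = H/C + D/C.

Trapping stalls the cord more than absence does, so D is positive and the answer is too high. More movies of these two genotypes cannot separate H from D. Eliminating the cells removes D, leaving

H/C = 1 − S(absent)/S(control).

The conditions behind this equation dictate the procedure.

1. The cells must be eliminated. Use a serpent allele that abolishes their formation, or validate early killing with hemocyte-driven hid. Identify control siblings with a marked homolog, and label the cord independently of GAL4.

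2. Absence must be early and complete. Count stained hemocytes across whole embryos, including heads, at stages 13–14 and afterward. If feasible, verify low cord collagen IV with no anterior excess. Residual cells probably shrink the apparent H, so strengthen the killing or declare incomplete removal.

3. Length must reflect condensation. Score herniation, kinks and severing throughout, give their frequencies, and evaluate damaged embryos separately.

4. Intervals must match. Track length and tail position every few minutes from stage 15, comparing equal ages across about three hours of fast shortening and nine of slow shortening.

H includes every hemocyte function, corpse removal among them. D may not be wholly due to collagen, and the slim evidence supports only its sign. The student can check it by measuring S(absent) − S(trapped).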